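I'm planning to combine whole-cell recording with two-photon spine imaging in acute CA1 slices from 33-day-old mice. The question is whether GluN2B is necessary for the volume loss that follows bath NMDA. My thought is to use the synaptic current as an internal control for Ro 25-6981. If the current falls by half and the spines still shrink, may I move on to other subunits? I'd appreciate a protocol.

Your two readouts arise from different actions of the receptor. The electrode reports ions crossing the channel. The images report a process that starts with agonist binding to GluN2B, runs through its cytoplasmic tail, and works even with the pore blocked. The result you describe is just what 30 µM Ro 25-6981 gives at this age, although GluN2B is required, so your internal control would falsely reassure you.

Switch to the glutamate-site antagonist conantokin-G at 2 µM. Get it onto the slice 40 minutes before recording starts and keep it there for the whole session, treating vehicle slices identically. Once you have baseline images, wash in 20 µM NMDA for 3 minutes and track each spine for another hour. The usual loss of about 15% should fall to a few percent.

There are gaps in what is known about this drug's selectivity, so a definitive assignment calls for conditional GluN2B deletion in scattered CA1 cells. For your next session, stay with GluN2B and change the antagonist.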